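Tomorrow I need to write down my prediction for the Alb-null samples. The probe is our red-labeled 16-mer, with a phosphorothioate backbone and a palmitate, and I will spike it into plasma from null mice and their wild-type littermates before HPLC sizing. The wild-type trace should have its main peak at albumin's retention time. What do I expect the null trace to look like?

It may well look much the same. This conjugate can stay mostly at 60–80 kDa without albumin, so I shouldn't promise a jump to lipoproteins. Histidine-rich glycoprotein could be holding it tightly, or transferrin weakly but in bulk. I'll rank candidates by site concentration/Kd, remembering that nulls have about double most other proteins. Both genotypes go in one session, with albumin's absence confirmed and free and unconjugated probes alongside. My written prediction is a persisting 60–80 kDa complex, and I'll attach a protein's name only after depleting it and adding it back.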